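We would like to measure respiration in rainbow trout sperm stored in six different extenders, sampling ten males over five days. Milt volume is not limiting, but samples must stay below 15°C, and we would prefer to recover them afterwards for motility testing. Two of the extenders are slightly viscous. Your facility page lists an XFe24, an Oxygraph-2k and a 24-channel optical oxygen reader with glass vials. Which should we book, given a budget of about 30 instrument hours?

Book the 24-channel optical reader and run it in an incubator at 10 to 12°C. The vials allow sample recovery, and your 60 daily samples fit into three runs with extender blanks. At up to two hours each, that fits 30 hours.

Use an hour or so for a pilot to find a sperm density giving a linear decline within 45 minutes. Calibrate cold, pre-chill everything, exclude bubbles and mix gently and consistently, especially with the viscous extenders. Stop above roughly 70% air saturation to protect later motility.

The two-chamber Oxygraph is too slow for 300 samples, but useful for cross-checking the viscous extenders with stirring. The XFe24 is poorly suited to both cooling and recovery.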